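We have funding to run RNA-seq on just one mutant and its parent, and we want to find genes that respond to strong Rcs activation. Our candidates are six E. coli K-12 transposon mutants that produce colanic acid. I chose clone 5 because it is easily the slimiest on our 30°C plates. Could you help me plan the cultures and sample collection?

Choosing clone 5 now could spend your budget on a weakly activated strain. Abundant slime can mostly indicate shedding, and a modest-looking clone with anchored capsule may transcribe the capsule genes far more strongly. Activation has not been shown to cause anchoring, so picking the driest clone would also be a guess.

Start by growing all six and the parent at 30°C in broth matching your agar. Collect both growing and stationary cells, as the leader may differ between phases.

Before extracting anything, give 1 ml of each culture 10 minutes at 3,300 × g. Turbidity halfway down the tube, divided by turbidity before spinning, estimates the share of cells left behind. Anchored capsule can keep cells suspended, so a pellet may underrepresent the very population you want. If any supernatant stays cloudy, lyse whole culture for every strain.

Next, screen by RT-qPCR for *wza* and *rprA*, relative to 16S rRNA and then the parent. Sequence the clone and phase with the strongest induction, using biological replicates and the same harvest procedure.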